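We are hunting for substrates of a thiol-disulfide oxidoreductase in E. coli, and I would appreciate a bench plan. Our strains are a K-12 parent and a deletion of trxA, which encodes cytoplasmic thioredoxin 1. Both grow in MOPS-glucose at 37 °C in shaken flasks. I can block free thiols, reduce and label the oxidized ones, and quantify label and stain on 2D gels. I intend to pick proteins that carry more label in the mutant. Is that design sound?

Yes, keep your shaken flasks. Aeration causes trouble when the missing enzyme makes disulfides, as periplasmic DsbA does. Background oxidation can then replace the enzyme and conceal its substrates, which is why those screens need filled, sealed tubes. Your deletion removes a cytoplasmic reductase. Aerobic oxidation generates the disulfides that thioredoxin normally removes, so restricting oxygen could weaken your signal.

1. Grow at least three independent cultures of each strain, matching flask shape, volume and shaking speed.
2. At OD600 0.4, transfer 1.8 mL directly into 200 µL of ice-cold 100% (w/v) TCA. Keep it on ice for at least 20 minutes. The acid halts thiol exchange, so add the cells before any centrifugation.
3. Pellet and wash the protein. Dissolve it in denaturing buffer that already contains your blocking reagent, so that free cysteines are capped as they become exposed.
4. Remove excess blocker by precipitation and washing. Reduce with DTT, remove the DTT, and label the newly freed thiols. Process one aliquot without DTT to reveal incomplete blocking.
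5. Run the gels and record label and protein stain for every spot, avoiding saturated exposures.
6. Normalize both signals to several abundant spots that you have confirmed are unchanged between strains. Do not assume that redox-active proteins such as AhpC are suitable references in this mutant.
7. Calculate label per protein for each spot, then divide the mutant value by the parent value. A reproducible rise of about 1.5-fold or more is a reasonable screening threshold.
8. Identify those spots by mass spectrometry, and check that restoring trxA reverses the change.

Treat the resulting proteins as candidates, since losing thioredoxin can also affect oxidation indirectly. To test a direct relationship, check whether purified thioredoxin reduces the oxidized protein.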